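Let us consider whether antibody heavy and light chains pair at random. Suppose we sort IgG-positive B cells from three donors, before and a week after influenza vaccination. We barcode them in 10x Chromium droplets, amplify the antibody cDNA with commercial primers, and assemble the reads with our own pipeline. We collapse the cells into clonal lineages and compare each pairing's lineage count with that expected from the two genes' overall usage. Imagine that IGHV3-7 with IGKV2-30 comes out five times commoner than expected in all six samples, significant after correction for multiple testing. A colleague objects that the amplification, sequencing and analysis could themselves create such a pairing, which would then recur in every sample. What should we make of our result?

Your colleague is right that a systematic error would recur, but it would have to favour this particular combination. Primers that over-amplify IGHV3-7 or IGKV2-30 raise that gene's overall usage, which your expected count already includes. The chains are amplified as separate molecules and linked by barcode, so there is little opportunity for a fivefold pair-specific bias. Consistently miscalling a gene would mostly relabel an association.

Doublets and ambient RNA mostly shuffle partners, pushing the result towards randomness. RNA leaking from an expanded plasmablast clone could create false pairs, but it would hardly pick the same genes in three donors, both before and after vaccination.

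Your pipeline could also split one large clone into many lineages, or count a shared contaminant repeatedly. Either would leave closely related or identical junctions, which are easy to spot, and splitting would again require the same coincidence in every donor.

I would take the enrichment as real evidence of non-random pairing in these donors' IgG repertoires, with a quick look at junction diversity as confirmation. Its presence beforehand means this vaccination did not create it. Because IgG cells have already undergone selection, it could reflect shared antigen exposure as well as chain compatibility, and sequencing naive B cells would help separate those.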